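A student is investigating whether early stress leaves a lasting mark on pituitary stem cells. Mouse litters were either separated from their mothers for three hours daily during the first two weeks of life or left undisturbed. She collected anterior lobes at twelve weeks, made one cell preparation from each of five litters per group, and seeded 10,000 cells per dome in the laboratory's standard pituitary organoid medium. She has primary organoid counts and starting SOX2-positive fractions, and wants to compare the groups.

**1. When does the standard medium distort a comparison of pituitary organoid formation?**

The known problem arises when one group's cells come from neonates. The factor-rich recipe was optimized for adults and suppresses neonatal outgrowth, which hides much of the age difference. Such a comparison calls for also growing both ages in a reduced medium containing RSPO1, EGF, a p38 inhibitor and cholera toxin.

**2. Does this student need those extra cultures?**

She does not. Although the stress occurred in infancy, every gland was collected at twelve weeks. Both groups therefore supplied adult cells, which were grown in the medium developed for them. Her existing counts suit her question.

**3. How should she analyze them?**

She should average the domes from each preparation, giving five independent values per group, and compare organoids per cell seeded using Welch's t-test, reporting the difference and its confidence interval. Dividing each yield by its starting SOX2-positive fraction will help show whether any difference reflects stem cell abundance. As usual, she should confirm that the organoids express SOX2 and lack pituitary hormones.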